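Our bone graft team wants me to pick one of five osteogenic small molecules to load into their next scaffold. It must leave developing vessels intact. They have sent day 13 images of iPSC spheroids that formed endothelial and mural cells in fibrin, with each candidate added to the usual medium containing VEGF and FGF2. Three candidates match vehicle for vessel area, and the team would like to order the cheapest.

These images only tell me that three candidates preserve area when added factors drive outward sprouting. Without those factors, a similar amount of network forms, starting inside the spheroids, and it has different vulnerabilities. BMP inhibition, for instance, costs more area there. I cannot assume the graft will resemble either condition alone.

Before ordering, I will rerun all five on days 2–12 in basal medium and in medium with 50 ng/mL VEGF plus 20 ng/mL FGF2. They will sit side by side, each medium with its own vehicle, and be fed every three days. On days 12–14 I will compare area, branch count and length within each medium, and look for sheets, rounded cells or lost endothelium. Damage beyond control variability in either counts against a candidate. I will check apparent differences through the compound-by-medium interaction across independent differentiations.

This behaviour is not established for every line, so I need to see networks in both controls and extra day 6 sprouting with supplements. Whichever candidate passes both still needs testing in the scaffold.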